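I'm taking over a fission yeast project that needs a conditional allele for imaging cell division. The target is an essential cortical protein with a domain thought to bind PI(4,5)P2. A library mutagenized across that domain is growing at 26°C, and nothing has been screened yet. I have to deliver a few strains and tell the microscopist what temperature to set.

I should screen the whole library at an intermediate temperature as well as the hottest one. In budding yeast, mutations near a lipid pocket can stop growth at 35°C while allowing it at 37°C, possibly because heat increases PI(4,5)P2. If that happens here, a single hot replica would make good alleles look normal, and I'd throw them away before any retest. The precedent is a few related alleles in another species, so I'll have to check whether it carries over.

First I'll measure the incubators and confirm that our parent strain grows well at the top temperature, probably 36°C for fission yeast. Then I'll replicate each master to 26, 34, and 36°C, scoring once wild type has grown up. The middle setting is my own starting guess. I'll pick colonies that grow at 26°C and fail on either warm plate, including any that recover on the hottest.

Next I'll spot these beside the parent at 26, 30, 34, and 36°C and repeat any reversal. The microscopist gets the temperature at which each allele grows worst relative to wild type.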